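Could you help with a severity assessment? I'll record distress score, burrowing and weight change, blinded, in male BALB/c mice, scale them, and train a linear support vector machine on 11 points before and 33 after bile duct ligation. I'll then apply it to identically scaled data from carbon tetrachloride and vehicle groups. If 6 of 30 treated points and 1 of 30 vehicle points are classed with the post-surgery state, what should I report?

Your classifier tells you which side of the boundary between baseline and post-ligation measurements each observation falls on. It places 20% of treated points and about 3% of vehicle points on the post-surgery side.

I did wonder about training on three times as many postoperative as baseline points. That imbalance would tend to favour postoperative calls, however, so it would not explain why so few treated points get one. With 29 of 30 vehicle points classed as baseline, it is evidently causing little overcalling either.

The treated-versus-vehicle difference is only suggestive. Even counting every point as independent, Fisher's exact test gives a two-sided p of roughly 0.1, and any repeated measurements should be analysed by mouse.

Report both counts, the number of mice behind them and the classifier's performance when cross-validated by animal. Conclude that carbon tetrachloride mice resembled the preoperative state in 80% of observations and the post-ligation state in 20%, which supports lower overall severity than bile duct ligation on these three measures, without implying an absence of distress.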